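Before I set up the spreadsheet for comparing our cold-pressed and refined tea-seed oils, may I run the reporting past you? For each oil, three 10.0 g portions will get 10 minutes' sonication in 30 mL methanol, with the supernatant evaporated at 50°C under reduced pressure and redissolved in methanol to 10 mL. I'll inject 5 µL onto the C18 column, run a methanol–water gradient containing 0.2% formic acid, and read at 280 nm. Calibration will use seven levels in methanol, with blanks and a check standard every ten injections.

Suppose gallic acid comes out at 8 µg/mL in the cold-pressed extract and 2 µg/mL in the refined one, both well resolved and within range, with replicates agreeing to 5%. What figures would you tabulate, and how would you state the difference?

We can begin with the mass balance. Each 10.0 g portion ends up in 10 mL, so 1 µg/mL in the extract equals 1 µg/g of oil. The 30 mL extraction volume drops out, as does the injection volume, which the standards share.

Now we ask what else the methanol does. It could esterify gallic acid, but that needs an acid catalyst and prolonged heating to matter. Brief sonication and vacuum evaporation at 50 °C should convert very little, and the formic acid arrives only during chromatography. Methanol can also distort an early peak on C18, but we inject just 5 µL, the standards use the same solvent, and the peaks are well resolved.

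Could a single extraction recover different fractions from the two oils? We would need a fourfold recovery difference to erase this result. Gallic acid strongly prefers methanol to triglyceride, and both oils are mostly the same triglycerides, so losses should be modest and similar.

We would therefore tabulate 8.0 mg/kg for the cold-pressed oil and 2.0 mg/kg for the refined oil, each with its measured standard deviation and n = 3, noting that the values are uncorrected for recovery. If the 5% is a relative standard deviation, those entries are 8.0 ± 0.4 and 2.0 ± 0.1 mg/kg. We can then say that the cold-pressed oil contained about four times as much gallic acid, or that the refined oil contained 6.0 mg/kg (75%) less.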